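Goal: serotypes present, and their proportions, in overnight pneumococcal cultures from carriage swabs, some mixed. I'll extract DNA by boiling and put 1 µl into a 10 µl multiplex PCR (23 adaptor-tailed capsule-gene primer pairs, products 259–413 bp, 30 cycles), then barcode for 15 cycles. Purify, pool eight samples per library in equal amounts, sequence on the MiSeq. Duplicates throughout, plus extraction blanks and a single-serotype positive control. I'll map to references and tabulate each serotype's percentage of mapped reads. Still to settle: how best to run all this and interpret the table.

Each serotype has its own primer pair for 30 cycles, so efficiency differences compound. Per-cycle amplification of 1.9-fold versus 1.8-fold gives roughly a fivefold skew, turning a 50:50 mixture into about 83:17. Primer exhaustion could instead flatten real differences. Similar product lengths help, and barcoding with shared primers should add less bias, but neither equalises the first PCR. Duplicates will reproduce the skew, and a single-serotype control cannot reveal it.

Run mock mixtures of quantified genomic DNA alongside: an equal-copy mixture covering all targets, plus common pairs at 1:1, 1:9, 9:1 and 1:99. Match the input to the boiled extracts. Derive correction factors if the bias is stable across ratios; otherwise rebalance primers, reduce cycles or quantify by qPCR.

Call a serotype or serogroup present when both duplicates exceed a threshold set from blanks and stray reads in the positive control. Types outside the panel will be missed.

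Label the percentages as read shares until calibrated. Even corrected values describe the overnight culture, whose proportions may differ from the swab's.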